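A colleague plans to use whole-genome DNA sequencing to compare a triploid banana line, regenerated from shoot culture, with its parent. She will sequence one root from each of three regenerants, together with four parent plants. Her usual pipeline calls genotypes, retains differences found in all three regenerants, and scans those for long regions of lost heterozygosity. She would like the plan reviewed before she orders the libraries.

The sampling is adequate for a first screen, but the all-three requirement should go. It assumes that regenerants are genetic copies of each other. A cultured line can contain plantlets with different megabase-scale losses, and even plants whose organs differ. That is known from one chromosome of a triploid banana line screened by RNA-seq. Because the differences lie in the plants, sequencing DNA gives no protection. One root that retains the alleles would remove a loss carried by some nine-tenths of the line.

I recommend the following revision.

1. Define informative sites as those heterozygous in all four parents. Sequence deeply enough to require depth above 10 and more than five reads per called allele, remembering that an allele on one of three copies gets about a third of the reads.
2. Compare each regenerant with the parent group by itself. This is the essential change.
3. Draw one track per regenerant for each chromosome, marking sites that have become homozygous. Ignore solitary low-depth calls flanked by parental ratios.
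4. Draw the same tracks for each parent against the remaining parents. Accept clusters that exceed this background and span neighboring genes, including those on only one track.
5. Genotype the accepted regions in root DNA from about 50 plantlets. A region seen once among three samples could be either rare or common.
6. From each of three plants, also genotype three leaves, one stem, one rhizome and three roots, with corresponding parent tissues. Loss can be essentially complete in roots while the shoot keeps the allele at a reduced level.

The numbers in the last two steps are a sensible proposal, with no comparison against other schemes behind them. If the tracks reveal nothing beyond her usual output, she can keep that output without describing the line as uniform. She should order the libraries as planned and analyze the three regenerants separately.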